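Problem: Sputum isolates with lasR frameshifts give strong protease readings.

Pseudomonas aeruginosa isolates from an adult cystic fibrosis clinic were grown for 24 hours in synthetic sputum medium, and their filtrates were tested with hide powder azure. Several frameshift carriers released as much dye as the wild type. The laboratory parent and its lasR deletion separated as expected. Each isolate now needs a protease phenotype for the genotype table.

Likely cause: Hide powder can read normally in lasR mutants that have lost most of their activity against casein and elastin. This depends on strain background, so a successful laboratory pair does not validate it for patient isolates.

Remedy: Reclassify the whole collection on casein and elastin.

1. Match replicate filtrates by harvest OD600. Include sterile medium, heated filtrate and parent and mutant pairs, preferably some of clinical origin.
2. Put 30 µL on a 6 mm disk on skim milk agar. After 16 hours at 37°C, record the clearing diameter minus 6 mm.
3. Shake the same filtrate with Elastin-Congo Red at 37°C for 6–18 hours, centrifuge, and read blank-corrected A495.
4. Convert both readings to relative activity using wild-type dilutions. Blind to genotype, set thresholds between proficient and deficient controls.

Two low results mean reduced activity, whatever the hide reading, and two retained activities mean intact. Repeat borderline or split results, reporting lasting splits by substrate. Keep confirmed disagreements with genotype, since these assays may not flag every mutant.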